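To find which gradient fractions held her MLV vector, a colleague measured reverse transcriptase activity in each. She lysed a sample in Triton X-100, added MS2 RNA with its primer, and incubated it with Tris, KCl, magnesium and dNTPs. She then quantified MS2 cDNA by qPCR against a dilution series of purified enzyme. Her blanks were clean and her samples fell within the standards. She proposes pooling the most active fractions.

Her procedure is sound. A mix whose only nucleotides are dNTPs becomes a problem when melittin-permeabilized MLV must copy its own genome within the core. That reaction can require millimolar ATP or CTP as well as IP6, however stable the cores are. Here, detergent released the enzyme, and the measured DNA came from added MS2 RNA. Free reverse transcriptase needs neither ribonucleotides nor IP6 to copy such a template. She should read each activity from the standard curve, correct for dilution and pool the peak fractions as proposed.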